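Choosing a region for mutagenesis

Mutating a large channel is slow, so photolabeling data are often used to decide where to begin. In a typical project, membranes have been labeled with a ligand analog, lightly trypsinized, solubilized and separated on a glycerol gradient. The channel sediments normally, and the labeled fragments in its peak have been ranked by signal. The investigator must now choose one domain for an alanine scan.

First establish that the ranking includes every candidate. A cleaved channel may release a heavily labeled domain in detergent while sedimenting almost normally. That domain remains in the upper fractions, and a scan planned from the peak would never reach it. Evidence for such loss is limited, but checking costs less than making the wrong mutants.

Examine label and protein on gels of all fractions and the pellet, using matched samples labeled with and without excess competitor. Identify every competable band by sequencing or mass spectrometry, since channel fragments can lie among unrelated proteins that also bind ligand. Sum each channel fragment's competable signal across the gradient, correcting for loading, and group precursors with their products before ranking regions again.

Compare the total with that of undigested channel. In addition, run a labeled digest of purified channel without fractionation. Labeled bands missing from the peak suggest overlooked candidates, although purification may alter the pattern.

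Choose from the completed map, keeping weaker regions in reserve. Signal partly reflects crosslinking efficiency, and several regions may form one pocket.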